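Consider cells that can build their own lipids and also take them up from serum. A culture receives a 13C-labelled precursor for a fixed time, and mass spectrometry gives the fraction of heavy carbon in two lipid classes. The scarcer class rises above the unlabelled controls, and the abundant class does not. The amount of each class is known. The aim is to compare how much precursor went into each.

Let a pool contain C moles of carbon, of which T came from fully labelled tracer. With natural background b, its heavy fraction is [T + b(C − T)]/C. Since b is small, the excess over background is approximately T/C.

Scavenging raises C without raising T, so abundance does not predict incorporation. At equal T, a pool ten times larger shows a tenth of the excess. If d is the smallest excess distinguishable from control scatter, any incorporation below d × C is invisible. A flat reading thus supplies only that upper bound, which may exceed everything the smaller pool received.

Estimate T/C from independent figures. If it approaches d, remove b from the problem by using 14C, whose natural background is negligible. Feed the radiolabelled precursor, separate the classes by thin-layer chromatography and count them. Then calculate:

Incorporation rate = band dpm ÷ (medium dpm per nmol of total precursor × hours × cell number).

Pool size no longer appears. The result measures retained label from this precursor alone. Check it against the upper bound, since dilution may not explain the whole discrepancy.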